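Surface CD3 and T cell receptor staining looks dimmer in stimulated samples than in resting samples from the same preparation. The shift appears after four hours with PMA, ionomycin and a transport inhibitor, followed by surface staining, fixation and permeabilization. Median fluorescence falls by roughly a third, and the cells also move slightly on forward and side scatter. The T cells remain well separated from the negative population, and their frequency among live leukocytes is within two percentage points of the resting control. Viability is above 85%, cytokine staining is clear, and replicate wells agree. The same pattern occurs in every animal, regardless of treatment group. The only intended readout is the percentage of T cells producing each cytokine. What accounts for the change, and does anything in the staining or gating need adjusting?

This is normal activation-induced downregulation of the TCR/CD3 complex, and your staining doesn't need changing. PMA activates protein kinase C, which drives internalization of the receptor, and the transport inhibitor can limit its replacement at the surface. A drop of a third over four hours is unremarkable. Stimulation also changes cell size and shape enough to explain the scatter shift.

Dimming would matter if responding T cells fell out of your gate. Yours remain well separated, their frequency is essentially preserved, and the effect is the same across groups, so the cytokine percentages should be sound.

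For the analysis, ordinary gating practice is enough:

1. Draw the scatter and CD3/TCR gates on a stimulated sample, wide enough to include the dimmer edge, and confirm that they also fit the resting cells.
2. Set cytokine thresholds using unstimulated cells given the same transport inhibitor, checking that they also sit above the negative population in stimulated wells.
3. Apply those gates consistently across treatment groups, and report cytokine-positive cells as a percentage of live, single T cells.

If a future panel or stronger stimulus ever makes the T cells merge with the negatives, stain CD3 after permeabilization with a clone that tolerates fixation, which picks up the internalized receptor. For this experiment, keep the protocol and use the data as they are.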